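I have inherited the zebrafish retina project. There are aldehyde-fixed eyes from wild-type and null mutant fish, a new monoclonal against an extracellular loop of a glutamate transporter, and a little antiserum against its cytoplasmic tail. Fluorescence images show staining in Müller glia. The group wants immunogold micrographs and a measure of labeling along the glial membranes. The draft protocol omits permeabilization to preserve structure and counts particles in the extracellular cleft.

Both choices assume that the immunogen tells me where gold will land. It may not. K57/1, raised against an extracellular Kv4.2 loop, specifically labels the cytoplasmic side in fixed rodent brain. That is thin evidence from one antibody, and ours may behave conventionally, but this protocol could hide an inner signal altogether.

I have no electron micrographs of our clone in fixed retina to go by, so my priority is a permeabilized pilot, using sucrose cryoprotection and freeze-thawing. I will tally particles on both sides of cleanly cross-sectioned membranes and run the tail antiserum on neighboring sections.

Peroxidase labeling will give me a second view, since its product diffuses but still reveals the labeled compartment. The null eyes need identical processing, with glutamine synthetase staining to identify Müller cells.

If the monoclonal labels inside, matches the tail antiserum and gives no such signal in the mutant, I will count inside. If its specific labeling is outside, the cleft rule can stay. I won't settle the rule until I have seen which it is.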